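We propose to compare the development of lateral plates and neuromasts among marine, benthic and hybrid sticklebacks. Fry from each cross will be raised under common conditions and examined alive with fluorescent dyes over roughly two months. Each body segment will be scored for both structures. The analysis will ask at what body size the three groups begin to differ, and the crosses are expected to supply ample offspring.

Each fish in the neuromast analysis will receive DASPEI once, and plate trajectories will come from a separate cohort given calcein alone. Calcein can be reapplied weekly, whereas reapplying DASPEI to developing sticklebacks makes neuromast labelling undependable. This has not been rigorously demonstrated, and some labs fare differently from others, but missed organs could shift the apparent point of divergence.

**Sampling.** The plate cohort will be housed individually and stained weekly for 10 minutes in 0.2% calcein in zebrafish embryo medium. Other fish, spanning the size range of each cross, will have that stain followed one to two days later by 15 minutes in 0.025% DASPEI in embryo medium.

**Quality control.** Additional fish will undergo DASPEI at every time point. Their counts and brightness will be set against those of stage-matched siblings stained for the first time, with matched handling, anaesthesia and imaging. Deterioration in both groups will prompt a review of stage, handling and dye.

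**Estimation.** We will model neuromast counts by length and cross, using only first-exposure observations, and report population curves.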